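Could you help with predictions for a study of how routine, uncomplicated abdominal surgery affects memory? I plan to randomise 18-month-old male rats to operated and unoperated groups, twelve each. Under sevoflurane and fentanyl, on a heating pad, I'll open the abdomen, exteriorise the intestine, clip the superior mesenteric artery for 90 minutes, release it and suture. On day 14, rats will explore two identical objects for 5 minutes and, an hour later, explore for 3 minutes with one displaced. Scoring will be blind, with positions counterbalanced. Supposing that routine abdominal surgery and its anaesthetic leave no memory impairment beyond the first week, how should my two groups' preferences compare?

My first thought is that, if routine surgery leaves no impairment beyond a week, both groups should prefer the displaced object equally on day 14. But that only follows if this operation is routine, and the clip makes me doubt it.

The superior mesenteric artery supplies most of the small intestine. A brief occlusion can give a recoverable insult, but 90 minutes is a severe ischaemia-reperfusion injury. I would expect extensive mucosal destruction, possibly bowel necrosis, leakage of bacterial products and shock after release. In 18-month-old rats, substantial mortality is likely, much of it within the first couple of days. A heating pad will not prevent that. Could the effects nevertheless be gone by day 14? The mucosa can regenerate, but systemic inflammation on this scale can leave hippocampal dysfunction lasting weeks, and my starting supposition says nothing about recovery from it.

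Those losses would also distort the comparison. I would be testing a small group of the hardiest survivors, which could hide some impairment, while any that remained ill might explore too little to give a meaningful preference. Blinding and counterbalancing cannot correct either problem.

As written, I expect the operated group to lose animals and the survivors to show a weaker preference for the displaced object, possibly near chance, while unoperated rats retain theirs. That could happen even if routine surgery is entirely harmless to memory by then, so it would not answer your question. I would not run the 90-minute clamp. Use laparotomy with gentle intestinal exteriorisation and handling, no arterial occlusion, and suitable postoperative analgesia. With that design, your supposition predicts similar, above-chance preferences in both groups on day 14. If ischaemia is itself of interest, give it a separate arm with a much shorter occlusion, roughly 15–20 minutes, and agreed humane endpoints.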